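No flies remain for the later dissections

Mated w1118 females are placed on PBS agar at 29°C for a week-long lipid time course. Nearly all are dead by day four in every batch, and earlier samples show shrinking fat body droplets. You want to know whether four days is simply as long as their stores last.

PBS can cut survival days short of what reserves allow, however reproducibly. Switch to 2% agar containing only the holidic diet's salts, trace metals and buffer. Some flies may then last about ten days at 29°C. Dissect through day seven to catch oenocyte lipid declining and small fat body droplets appearing. Evidence is sparse, so test your strain beside PBS, water agar and mineral agar without acetic acid, which carries a few calories. Claim depletion only after measuring triglyceride and glycogen near death.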